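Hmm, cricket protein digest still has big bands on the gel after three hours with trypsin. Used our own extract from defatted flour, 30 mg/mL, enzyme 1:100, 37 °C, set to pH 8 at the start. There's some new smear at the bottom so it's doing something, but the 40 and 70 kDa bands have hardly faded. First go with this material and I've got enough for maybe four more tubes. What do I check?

Check the pH of the digest you already have. Hydrolysis releases acid at pH 8, and 30 mg/mL protein can pull a weakly buffered mixture down far enough to slow trypsin badly. That's my first bet, and a drop on narrow-range paper costs you almost nothing. If it's around 7 or lower, bring the leftover back to 8 and, provided you haven't heat-stopped it, incubate again.

The next possibility is that those proteins are folded or aggregated so that trypsin can't reach its sites, which heating or a denaturant may fix. Third, insect extracts can contain trypsin inhibitors, which call for heating, dialysis or more enzyme. The new smear suggests your trypsin has some activity, although the extract's own proteases could also produce it.

I'd stretch your material by diluting to 5 to 10 mg/mL in 100 mM Tris, pH 8 at 37 °C, with 5 mM calcium chloride. A gel needs very little, so 50 µL per tube is plenty and leaves most of your extract in reserve. Run one tube without enzyme, one with fresh trypsin at 1:100, one at 1:20, and one at 1:100 using extract heated to 90 °C for ten minutes and cooled. Sample at zero, one and three hours and overnight, boiling each sample immediately in reducing sample buffer. Keep any precipitate suspended, or lost protein will look like digestion.

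If the plain 1:100 tube now works, the original conditions were the problem, most likely pH. If heating does the trick, it was folding or a heat-sensitive inhibitor, and you can simply preheat from now on. If only 1:20 works, use the higher dose. Bands fading without enzyme point to the extract's own proteases.

Should the bands survive everything, switch to Alcalase at pH 8 and 55 °C if you just want a hydrolysate. If you need tryptic peptides, denature in 8 M urea, reduce and alkylate, then dilute below 1 M urea before adding trypsin.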